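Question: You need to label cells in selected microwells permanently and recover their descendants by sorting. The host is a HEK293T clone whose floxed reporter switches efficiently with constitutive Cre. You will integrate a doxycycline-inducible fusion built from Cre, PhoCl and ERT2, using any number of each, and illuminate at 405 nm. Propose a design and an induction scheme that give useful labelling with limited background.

Model answer: A silenced reporter is the usual fear, but this clone's response to constitutive Cre rules it out.

The real choice is whether added restraint also adds a requirement for release. If a molecule needs n independent cuts, each with probability p, the freed fraction is p raised to the power n. Adding restraint behind an existing cut carries no such penalty.

One ERT2 leaks heavily, so a second is wanted. Attaching it through its own PhoCl at Cre's other end makes n equal two, and risks leaving no labelled descendants to sort. In stable, inducible cells that arrangement can undergo photoconversion without detectable recombination. Limited evidence cannot separate this explanation from the effect of 16 residues missing from its Cre.

The design should therefore run from full-length Cre, unblocked at its N-terminus, through one PhoCl to two tandem ERT2 domains, with a glycine-serine linker of about seven residues between them. Background will be reduced but still present. Titrate a 24-hour doxycycline pulse from 2-10 nM, wash out and illuminate promptly. After five to six days, subtract untreated switching from both the lit and unlit induced samples, and choose the highest ratio that leaves enough cells to sort.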